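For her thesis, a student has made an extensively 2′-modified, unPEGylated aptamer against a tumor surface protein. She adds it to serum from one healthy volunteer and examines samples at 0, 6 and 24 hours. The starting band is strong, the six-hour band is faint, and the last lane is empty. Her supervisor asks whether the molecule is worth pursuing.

1. What would most people do first?

They would reject it for missing a 24-hour half-life target.

2. Why might that be a mistake?

Some human sera degrade modified aptamers over ten times faster than others. This volunteer's might also eliminate an approved drug's oligonucleotide.

3. What should she do instead?

She should compare half-lives with unPEGylated pegaptanib, run simultaneously in at least three individual sera without heat inactivation, taking points from five minutes to a day. Matching it in the fastest serum, with enough lifetime for tumor targeting in ordinary sera, supports continuing.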